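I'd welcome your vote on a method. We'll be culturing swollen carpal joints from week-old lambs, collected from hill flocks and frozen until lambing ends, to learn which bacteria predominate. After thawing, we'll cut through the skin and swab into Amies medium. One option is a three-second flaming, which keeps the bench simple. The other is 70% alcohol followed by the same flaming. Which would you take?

Your first option asks a short burst of heat to reach everything on a deeply textured surface. Heat takes time to get into recesses, and whatever survives there can follow a blade into the material underneath.

In thawed piglets, flaming alone leaves most joint cultures mixed, probably because hair and creases protect bacteria. Adding alcohol beforehand appears to cut that by about half, though the evidence is slim. I suspect that fleece offers similar cover, in which case skin organisms would crowd your plates and could conceal the real cause of the swelling.

I'd take the second option. Clean off dirt, wet the site with 70% alcohol, and wait until it has fully evaporated, remembering that wool holds liquid. Clear away the bottle and wipes, flame for 2–4 seconds, and cut with a fresh sterile blade. Begin each lamb with a normal-looking opposite joint, because some contamination will probably persist. To confirm the choice for lambs, alternate the preparations between your early carcasses and compare the proportions of mixed cultures.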